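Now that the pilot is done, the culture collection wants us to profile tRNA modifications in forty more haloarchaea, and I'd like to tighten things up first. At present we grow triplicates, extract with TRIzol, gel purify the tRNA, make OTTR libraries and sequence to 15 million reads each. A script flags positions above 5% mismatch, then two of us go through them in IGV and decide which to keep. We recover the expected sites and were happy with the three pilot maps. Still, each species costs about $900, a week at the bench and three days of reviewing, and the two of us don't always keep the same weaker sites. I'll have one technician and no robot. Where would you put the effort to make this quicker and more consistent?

I'd put the effort into replacing manual review with fixed calling rules. Forty species would mean 120 days in IGV, and that is also where your inconsistency arises.

- Tune the rules on your pilot maps. Start with at least 100 reads and mismatch above 10% for G/C or 5% for A/U in all three replicates, excluding read ends, poor base calls and ambiguous mappings. Also require adjusted p below 0.05 against that base's background. In archaeal OTTR data, G/C noise often exceeds 5% and can be both reproducible and significant, so your flat cutoff may explain some disputed sites.
- Sequence a few unmodified transcripts to measure background for each base and check those cutoffs, and include one pilot RNA in every batch to catch drift.
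- Align sites by standard tRNA numbering so that related species support each other. Label significant calls below the cutoffs as provisional, and review only novel high-confidence ones against a written checklist.

Next, subsample the pilot data to 1, 2 and 5 million reads. Haloarchaea have only about 45 to 50 tRNA genes, so a few million may suffice. Choose the lowest depth that preserves calls on rare tRNAs.

At the bench, have your technician process eight species at a time, giving 24 libraries in a plate with a multichannel pipette. Freeze pellets at a matched growth phase so slow growers don't hold up a batch. Compare a small RNA column or bead selection with the gel on one pilot species, and switch if the maps agree. Keep the triplicates, since they make automatic calling more trustworthy.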